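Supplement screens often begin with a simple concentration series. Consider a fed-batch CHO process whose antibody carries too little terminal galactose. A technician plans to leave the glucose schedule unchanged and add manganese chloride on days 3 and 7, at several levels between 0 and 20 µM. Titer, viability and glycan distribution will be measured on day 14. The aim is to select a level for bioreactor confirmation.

Run the bolus series as planned, and select the lowest level that gives adequate galactosylation with acceptable titer and viability. Additions over full glucose can mislead when the supplement is itself a sugar precursor, such as galactose or fucose, which may act only after replacing a sizeable portion of the feed. Evidence for that is inconsistent and is best checked locally by trying both regimens. Manganese, however, is a galactosyltransferase cofactor needed in trace amounts. It contributes nothing to the sugar supply, so there is no reason to withdraw glucose.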